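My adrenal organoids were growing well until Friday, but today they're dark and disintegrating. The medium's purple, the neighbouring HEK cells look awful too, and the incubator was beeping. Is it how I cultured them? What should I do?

This is almost certainly the incubator rather than your technique. Purple medium has turned alkaline, and with the alarm and the sick HEK cells, that points to lost CO2, probably from an empty cylinder, a disconnected line or a door left ajar.

Move everything to a working incubator now and replace the medium with warm, fresh medium, ideally equilibrated there for 30 minutes. Be gentle, since the gel may have softened. Adding 10 µM Y-27632 for two or three days may help survivors. Don't split them yet. Contamination is unlikely, but quarantine anything cloudy.

Then read the alarm log, check the cylinder, regulator, door and water tray, and warn the other users. Check the temperature too, because overheating would make recovery much less likely. Confirm CO2 with an independent meter before putting cultures back. Failing that, a dish of fresh medium should stay red-orange overnight.

Give the organoids three to five days. Adrenal cells can look dark from lipid alone, so judge by intact, smooth edges or a live/dead stain on one well. Move any intact ones into fresh gel or wells, away from the debris. If nothing recovers within a week, restart from frozen stock or new tissue, and thaw new HEK cells regardless. Exclude any experiment that was running over the weekend, as this stress will distort cortisol results.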